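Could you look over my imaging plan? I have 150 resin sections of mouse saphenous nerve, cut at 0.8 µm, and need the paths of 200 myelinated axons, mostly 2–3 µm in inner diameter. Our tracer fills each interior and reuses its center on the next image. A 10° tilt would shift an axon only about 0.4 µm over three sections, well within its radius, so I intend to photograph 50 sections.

Photograph and trace all 150. Your calculation assumes straight, regular tubes, whereas small axons wander, change shape and align imperfectly, so the transferred center can still miss. Below about 4 µm, failures per step climb faster than the image count falls. Expect roughly 45 percent more corrections with every third section, or 35 percent more with every second. Those estimates are thinly supported, so before dropping sections, run the same representative axons through a short stretch at all three spacings and compare total stops over that length.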